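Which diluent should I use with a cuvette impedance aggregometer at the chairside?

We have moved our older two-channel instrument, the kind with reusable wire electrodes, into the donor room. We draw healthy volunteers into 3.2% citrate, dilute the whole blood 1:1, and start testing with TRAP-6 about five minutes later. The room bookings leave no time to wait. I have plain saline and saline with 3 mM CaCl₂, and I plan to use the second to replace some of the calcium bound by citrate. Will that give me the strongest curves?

Best answer: Match the diluent to your five-minute delay, which means using plain 154 mM NaCl (9.0 g/L).

Your calcium reasoning works for citrated blood that has rested for 30–120 minutes. At five minutes, however, expect the TRAP response with calcium to be roughly a third below its rested level. The plain-saline response is already at full strength by then, so it appears to come out ahead. The mechanism has not been established.

Mix equal volumes of warm saline and blood, incubate for three minutes at 37 °C, add TRAP-6 to 32 µM final, and record for six minutes. Write down every sample's delay.

The evidence is limited and comes from multiple electrode instruments, so confirm the choice on yours. Split blood from several volunteers and run one diluent in each channel, at five minutes and again at 30. For each time, calculate the mean within-donor difference and its confidence interval.

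If you add ADP later, you will need to wait 30 minutes, because its early response is low in both diluents.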